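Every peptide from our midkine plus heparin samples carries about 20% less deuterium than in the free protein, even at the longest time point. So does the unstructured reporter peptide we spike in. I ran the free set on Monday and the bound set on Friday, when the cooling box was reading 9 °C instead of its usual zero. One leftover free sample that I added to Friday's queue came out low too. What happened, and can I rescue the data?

Friday's warm cooling box almost certainly increased back exchange. The low reporter and low free sample both show that the loss is independent of heparin.

1. Repair the cooling and, ideally, rerun both states interleaved, with a fully deuterated control. That is the version I'd publish.
2. For a provisional rescue, divide Monday's free uptake by Friday's free uptake at the matching time point, peptide by peptide, and multiply the bound values by those factors. A single 20% correction is unreliable because peptides lose label at different rates.
3. Check the reporter across Friday's queue. If it drifted, one free sample can't correct the whole set.

Strong, localized protection that survives correction is probably real, but small differences need the rerun.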